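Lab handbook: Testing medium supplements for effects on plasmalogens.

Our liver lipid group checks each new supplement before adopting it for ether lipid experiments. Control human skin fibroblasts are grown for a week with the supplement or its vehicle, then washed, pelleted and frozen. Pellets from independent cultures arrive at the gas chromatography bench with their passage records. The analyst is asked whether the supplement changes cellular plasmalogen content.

1. Read the cell type on the record, because the comparison needs a normal baseline. IHH hepatocytes are plasmalogen deficient through lack of the import receptor PEX7, and HepG2 stocks can also be very low. These pellets are control fibroblasts, the preferred normal reference, so continue without extra import tests.
2. Pair supplemented and vehicle pellets by passage and harvest date, since culture conditions influence lipid composition.
3. Carry all pellets and a reagent blank through acid methanolysis together. This releases plasmalogen vinyl ether chains as dimethylacetals and ester-linked chains as methyl esters, and one batch keeps recovery comparable.
4. Run the extracts in mixed order and identify peaks against standards, so that drift or misassignment cannot mimic an effect.
5. Divide C16:0 dimethylacetal by C16:0 methyl ester, and repeat for C18:0. These ratios correct for pellet size.
6. Compare supplemented with vehicle ratios across cultures, checking that a shift in the methyl ester alone does not explain any change. Report the difference with its uncertainty, since the vehicle fibroblasts are a valid control.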